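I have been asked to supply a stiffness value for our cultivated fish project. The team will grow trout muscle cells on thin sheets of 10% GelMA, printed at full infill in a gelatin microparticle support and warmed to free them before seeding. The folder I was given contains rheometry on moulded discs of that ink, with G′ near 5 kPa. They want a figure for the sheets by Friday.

Most people would trim the moulded value for dilution and a few voids, landing near 1.7 kPa. I need to go much lower. Support particles probably get caught in the ink and melt out, so even full infill can give a gel over ten times softer. I will divide by 15 to 20 and offer about 0.3 kPa, possibly less, as an order-of-magnitude figure. That divisor is thinly supported and may not suit our ink, so I will replace it after measuring released sheets beside moulded discs under identical conditions.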